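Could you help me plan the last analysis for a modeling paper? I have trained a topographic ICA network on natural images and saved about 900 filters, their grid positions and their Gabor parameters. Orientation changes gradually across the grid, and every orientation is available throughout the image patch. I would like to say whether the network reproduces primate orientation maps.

Start by moving each unit to its fitted center in the image patch and coloring it by orientation modulo 180°. Do not smooth, and drop fits with mean absolute error above 12.5% of the filter's range. Make this your main figure, with the grid beside it.

The grid would suffice if receptive fields progressed smoothly across all of it. In topographic ICA they do so only over short stretches, so I expect your domains to dissolve. Having every orientation everywhere is also what a scrambled map gives.

Next, quantify the new map using four, five and six orientation groups. For a group of M units, take about M equal spatial bins and evaluate D = Σ p log(pB), with B bins and occupancy fractions p. Locate D within 10,000 simulations of M uniformly scattered points. Middling or low values argue against primate-like order. Trust high ones only if they also beat permuted orientations.

Finally, plant artificial domains with your unit count, field size and realistic scatter to verify that you could detect them. Discuss pinwheels only if your own domains survive.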